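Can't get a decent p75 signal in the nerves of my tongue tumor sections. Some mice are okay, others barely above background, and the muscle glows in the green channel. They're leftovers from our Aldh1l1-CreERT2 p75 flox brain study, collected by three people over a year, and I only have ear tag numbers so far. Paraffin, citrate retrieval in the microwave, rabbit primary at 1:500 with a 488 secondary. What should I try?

Match the ear tags to genotype, tamoxifen history and collector before optimizing, because some weak nerves may be true knockouts. Much of the p75 in nerve is in Schwann cells, which express Aldh1l1 in tumor-bearing tongue, and Aldh1l1-CreERT2 can lower a floxed protein in those nerves. Expect weaker staining in induced Cre-positives, though axonal p75 should remain, and optimize on Cre-negative blocks. Green autofluorescence and uneven fixation are the likeliest technical problems.

1. Move out of the green channel, where fixed muscle glows strongly. Use a 647 secondary at about 1:500, or HRP polymer with DAB after peroxide blocking. A no-primary slide will show how much background remains.
2. Standardize retrieval, since three collectors probably means different fixation times. On one good and one poor block, compare citrate pH 6 with Tris-EDTA pH 9 for 20 minutes in a steamer, then cool for 20 minutes. Use freshly cut sections on charged slides, because stored sections lose antigenicity.
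3. Titrate the primary at 1:100, 1:250 and 1:500 overnight at 4°C, and confirm it is validated for mouse paraffin tissue. Include a known wild-type section in every run.
4. Stain adjacent sections for S100 or SOX10 and for neurofilament or PGP9.5. This confirms that you're looking at preserved nerves, as tumors can damage them and alter their p75 levels. Outline bundles with these markers so that p75-poor ones still count, and compare them at similar distances from the tumor.

The quickest discriminator is p75 in the basal epithelium of the same section, provided it stains in your wild-type control. If both epithelium and nerves are weak, especially in one collector's blocks, blame processing. If only nerves are weak, Schwann cell markers are intact and the mice are tamoxifen-treated Cre-positives, deletion is the likely cause. Recombined-allele PCR on nerve-rich tissue would support that, and you can genotype from paraffin curls with short amplicons if records are missing.

If Cre-negative tissue still stains poorly, try tyramide amplification or another antibody. If you only need to find nerves, use S100 with PGP9.5 instead. Should the loss track genotype, analyze those tumors separately and tell whoever ran the brain study.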